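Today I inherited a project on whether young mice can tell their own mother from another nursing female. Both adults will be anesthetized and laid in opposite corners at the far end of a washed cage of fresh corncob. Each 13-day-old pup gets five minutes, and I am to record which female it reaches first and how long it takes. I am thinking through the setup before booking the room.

A rushed run could suggest that pups cannot recognize their mother when they simply never moved. On entirely clean bedding, most pups this age may freeze despite her scent.

I will therefore blend 30 cc of the litter's soiled home bedding into every 100 cc of fresh corncob, renewing it for each pup and spreading it evenly so that it points toward neither female. I cannot assume the recipe carries over to a choice test, so I will first check that most untreated pups leave the start and reach an adult.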